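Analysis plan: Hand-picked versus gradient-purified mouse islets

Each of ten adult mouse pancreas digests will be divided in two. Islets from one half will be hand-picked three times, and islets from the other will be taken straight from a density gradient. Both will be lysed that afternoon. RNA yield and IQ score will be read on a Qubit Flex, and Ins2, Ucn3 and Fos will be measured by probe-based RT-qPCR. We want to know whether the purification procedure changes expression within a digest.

Sample eligibility will be decided by electrophoresis. Gradient fractions may retain more acinar tissue, and therefore more RNase, so unequal RNA damage could appear to be an effect of purification on expression. IQ cannot rule this out, because it can remain acceptable in badly fragmented RNA that amplifies poorly. Fresh islets can be severely affected: in neonatal pig preparations, an RNA integrity number (RIN) near 2 to 3 is expected through culture day 1. Mouse values may differ, so we will measure them.

1. We will record acinar contamination in each half and regard every extract as degraded until tested.
2. All extracts will run on a TapeStation before reverse transcription. If it is unavailable, we will require sharp, unsmeared 28S and 18S bands on a denaturing gel.
3. We will accept RIN of 7 or above, flag 5 to 7, and reject values below 5. The two arms must also have similar integrity.
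4. We will check that threshold by plotting raw reference-gene Ct against RIN at equal RNA input. A delay of d cycles means (1 + E)^d times less amplifiable template, where E is fractional primer efficiency. We will not assume normalization repairs this, since transcripts degrade at different rates.
5. Failed pairs will be excluded or recollected. If an entire arm fails, we will repeat the collection after culturing both arms, then retest. Any essential comparison of damaged fresh samples will use short amplicons and be exploratory.
6. The evidence against IQ is sparse, and no conversion to RIN exists. Before using IQ alone in later batches, we will measure IQ, RIN and reference Ct together on mouse islet RNA ranging from intact to severely degraded.
7. We will report RIN and exclusions for each arm and harvest time. Any sample with only an IQ score will be listed as having unconfirmed integrity.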